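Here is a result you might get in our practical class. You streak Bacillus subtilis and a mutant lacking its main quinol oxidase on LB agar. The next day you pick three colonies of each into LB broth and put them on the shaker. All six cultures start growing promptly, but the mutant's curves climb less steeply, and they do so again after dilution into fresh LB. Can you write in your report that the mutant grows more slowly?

With a respiratory mutant, it is worth asking what the cells were living on beforehand. When such a strain goes from a rich plate into a defined broth and never starts, the transfer itself may be responsible. That is when you would try growing it on an agar version of the broth first.

Now look at our media. We went from LB to LB, so the plate already was the solid version of the broth. The cells also started readily and stayed slow after a second round in liquid. You can take these curves at face value.

Analyze them as you normally would. Subtract the blank, plot the natural logarithm of optical density against time, and fit the straight stretch for each culture. Divide 0.693 by each slope to get a doubling time, then give the mean and spread for each strain. If the gap clearly exceeds the scatter, write that the mutant grows more slowly in aerated LB. To pin that on the oxidase itself, put the genes back and see whether the normal rate returns.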